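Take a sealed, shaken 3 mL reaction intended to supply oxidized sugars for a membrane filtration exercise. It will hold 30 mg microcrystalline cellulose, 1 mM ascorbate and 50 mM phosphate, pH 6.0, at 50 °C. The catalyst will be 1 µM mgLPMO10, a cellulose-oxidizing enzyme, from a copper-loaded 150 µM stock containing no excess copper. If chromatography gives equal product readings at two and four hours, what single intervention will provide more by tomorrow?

The measured product is cumulative, so the average production rate is (P₄ − P₂)/(2 hours), where P₂ and P₄ are the two readings. Equal readings mean zero rate.

Turnover requires active enzyme, reducing power, accessible cellulose and an oxygen-derived co-substrate. Zero rate therefore does not, by itself, imply exhausted ascorbate.

The responses to additions complete the argument. For mgLPMO10 in this mixture, ascorbate fails to restore turnover, with or without cellulose, whereas enzyme alone restores it. Since new enzyme needs all the other requirements, they must still be available. Working enzyme is the missing term. Including another 1 mM ascorbate with it actually decreases yield.

The required stock volume is dose × reaction volume ÷ stock concentration:

1 µM × 3,000 µL ÷ 150 µM = 20 µL.

A student asks, "Can I count on that working in this tube?"

Yes, a first restart works with this enzyme under exactly these conditions, though twice the protein need not mean twice the product. Add the 20 µL at four hours, omit ascorbate, and continue for 20 hours.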